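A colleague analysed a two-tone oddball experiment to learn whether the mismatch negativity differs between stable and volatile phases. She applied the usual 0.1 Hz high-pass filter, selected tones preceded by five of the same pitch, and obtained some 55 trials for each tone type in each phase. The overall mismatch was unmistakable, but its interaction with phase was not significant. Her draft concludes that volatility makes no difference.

Rerun the analysis requiring just two identical preceding tones. In both phases, take pitch changes after two or more as deviants and third tones of runs as standards, leaving preprocessing alone. The deviant count should roughly double.

The interaction is smaller than the overall mismatch and carries about double the error. With residual drift, 55 trials per cell can easily miss it, however impressive the main effect looks.

Report both rules with confidence intervals, identifying the reanalysis as post hoc. Evidence for two is limited, but a similar, tighter estimate would suggest that the original test lacked power.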